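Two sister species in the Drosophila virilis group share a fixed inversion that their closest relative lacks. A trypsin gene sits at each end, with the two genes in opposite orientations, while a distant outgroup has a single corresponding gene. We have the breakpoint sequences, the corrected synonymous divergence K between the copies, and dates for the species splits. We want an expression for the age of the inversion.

Let the duplication have age T and the inversion age I. Each copy accumulates neutral substitutions at rate r, so K = 2rT and T = K/(2r), with r about 0.011 per site per million years.

If staggered breaks produced both changes, I = T. If tandem copies existed for a time W before an inversion broke between them, I = T − W. Both histories yield opposed copies, and both allow a single-copy outgroup. Since W cannot be negative, divergence establishes only I ≤ T, approximately. Breaks between duplicates are too common to assume W = 0, and W can rival I.

We therefore need independent information. The sisters inherited the inversion from their common ancestor, of age A, after separating from the noncarrier at time B. Hence A ≤ I ≤ B.

Report that interval. Set I = T only if T fits it and the aligned breakpoints indicate staggered breaks, through shared intergenic DNA or truncated genes. Adjacent copies in the noncarrier, confirmed by a gene tree, instead imply W > 0.

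The bound T assumes no gene conversion after inversion, and the bound B assumes no ancestral polymorphism.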